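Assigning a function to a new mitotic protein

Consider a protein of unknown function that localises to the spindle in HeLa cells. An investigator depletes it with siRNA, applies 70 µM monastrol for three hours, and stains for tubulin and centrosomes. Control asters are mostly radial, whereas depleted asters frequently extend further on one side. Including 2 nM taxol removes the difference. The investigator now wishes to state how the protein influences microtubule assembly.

These observations place the protein among the regulators of spindle microtubule dynamics. Although they are often read as the loss of a growth inhibitor, depleting an assembly factor can have the same outcome. Direction must come from separate experiments.

In cells, depolymerise spindles on ice for one hour, restore warm medium, and measure prometaphase spindle volume over time. Sample before warming to reveal remnants. A lag after depletion suggests that the protein aids assembly.

In vitro, incubate 1 µM protein at 37 °C with 1 mM GTP and tubulin too dilute to assemble in buffer or BSA, typically 2.5–5 µM. Monitor absorbance at 340 nm and confirm filaments by microscopy. Raise the tubulin concentration to look for inhibition. For stabilisation, polymerise 12 µM tubulin for an hour with up to 5 µM protein and no taxol, chill for 30 minutes, spin cold, and compare pellet/(pellet + supernatant) against buffer.

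Agreement between cells and biochemistry decides the role, although statements about plus-end speed require mitotic EB3 tracking. Evidence that asters mislead is sparse and varies by laboratory, so check their verdict against these assays in your own system.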